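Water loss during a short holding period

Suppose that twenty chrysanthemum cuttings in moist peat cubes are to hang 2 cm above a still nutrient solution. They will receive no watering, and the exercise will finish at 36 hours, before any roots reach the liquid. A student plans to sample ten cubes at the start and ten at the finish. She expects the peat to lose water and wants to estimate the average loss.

The student's expectation is sound, and a comparison of two means will answer her question.

Suspended peat does need closer attention in an older crop. Chrysanthemum roots cross a small air gap after several days, and where they cling together in a wet bundle, the cube above can exceed 70% water by volume. A single average then conceals large differences, so cubes must be grouped by their root connection and measured separately.

Here, however, the exercise ends before any root enters the solution. The still surface throws up no splash, and nobody waters from above. Liquid has no route to the peat, while evaporation and the cutting continue to remove water.

Assign the cubes at random to the two sampling times. Weigh the peat from each cube as soon as it is collected, oven dry it to constant mass, and weigh it again. Percent water by volume is 100 times the grams lost, divided by the cube's volume in cubic centimetres. Report the mean and standard deviation at each time, and take the difference between the means as the average loss.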